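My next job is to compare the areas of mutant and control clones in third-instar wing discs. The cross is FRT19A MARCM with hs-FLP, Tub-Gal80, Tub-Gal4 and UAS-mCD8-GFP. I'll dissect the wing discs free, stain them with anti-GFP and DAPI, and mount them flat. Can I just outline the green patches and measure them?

I know of GFP appearing outside clones in larval eye-brain preparations from GMR-Gal4 MARCM. There, Bolwig's nerve stains despite Gal80 and can be miscounted as a clonal axon. That nerve runs across the eye-antennal disc and into the brain, though, and my slides will hold only isolated wing discs. It cannot enter my measurements, so it calls for no extra work.

I'll outline the GFP-positive patches with the same threshold in both groups, record their areas, and compare mutant with control in the usual way.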